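When treated and control samples look alike, has nothing happened to either? Consider injection testing in horses. Shaving and disinfecting the skin can leave microscopic sores that last for days beneath a normal appearance. Since control sites are prepared too, damage from the injected substance can be lost amid damage common to both.

"No difference" can thus mean that the procedure has already done what the treatment was expected to do.

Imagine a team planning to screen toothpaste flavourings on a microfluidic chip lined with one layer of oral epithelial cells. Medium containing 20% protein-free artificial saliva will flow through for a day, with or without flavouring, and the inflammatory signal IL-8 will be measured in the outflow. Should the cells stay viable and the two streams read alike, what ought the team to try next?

More flavouring is the tempting answer. But both channels receive saliva, just as both skin sites meet the razor, and if it has the cells signalling loudly already, an irritant could go unheard.

In conventional oral cell monolayers, this simple salt solution at 5–20% can multiply IL-8 by up to about fifteen while viability remains normal. The evidence is slim and the mechanism unexplained. Three-dimensional tissues show no consistent rise, so a chip's behaviour has to be checked.

The next run should compare plain medium with 1, 2.5, 5, 10 and 20% saliva, without flavouring. If saliva is responsible, IL-8 should climb along that series. The team should then retest flavourings at the highest percentage that stays within a preset margin of plain medium, alongside a known irritant. If no percentage qualifies, it should deliver them in medium or change models.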